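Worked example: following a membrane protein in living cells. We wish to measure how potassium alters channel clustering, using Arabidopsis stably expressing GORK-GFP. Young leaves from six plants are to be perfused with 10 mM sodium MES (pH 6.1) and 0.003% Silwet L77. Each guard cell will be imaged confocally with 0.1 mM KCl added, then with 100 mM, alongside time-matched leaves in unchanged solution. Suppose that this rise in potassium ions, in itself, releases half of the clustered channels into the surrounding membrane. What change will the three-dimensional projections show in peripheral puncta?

Suppose I ended up with the wrong answer while the time-matched leaves looked perfectly steady. Those leaves cover drift, time under perfusion and, if imaged equally often, bleaching. What they can't see is anything else that arrives with the KCl.

The obvious passenger is osmotic strength. Adding 100 mM KCl contributes roughly 180 mOsm, or about 0.45 MPa. Could that rearrange the channels by itself? Guard cells usually have osmotic pressures of roughly 1 MPa or more, so I expect some loss of turgor, but no plasmolysis or wholesale membrane retrieval. To hide the stipulated potassium effect, this modest change would have to drive about as many channels into clusters as potassium releases, and I have no good reason to expect that. Low KCl with about 180 mM mannitol would help establish the cause in a real experiment, but its absence doesn't change this prediction.

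I also wonder whether the projection could conceal the release. Each channel keeps its GFP and stays in the plasma membrane, so the total peripheral signal should barely move. However, the released channels spread from small spots over a much larger area. They would refill the apparent puncta only if those puncta covered most of the surface, in which case I would hardly see discrete spots to begin with. Provided the starting puncta aren't saturated, the loss of contrast should be clear.

I therefore expect the peripheral puncta to become dimmer, fewer or both in 100 mM KCl, with their summed signal above the local membrane background falling by roughly half. The membrane between them should show a smoother, somewhat brighter glow, with total fluorescence approximately conserved. The number of puncta needn't halve exactly, since that depends on whether clusters shrink or dissolve and on the detection threshold. The time-matched leaves should keep their punctate pattern.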